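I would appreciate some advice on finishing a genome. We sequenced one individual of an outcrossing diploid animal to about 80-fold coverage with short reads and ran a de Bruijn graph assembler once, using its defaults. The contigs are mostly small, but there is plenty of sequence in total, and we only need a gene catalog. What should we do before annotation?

Reads reveal heterozygous sites only when both alleles map to the same place. From about 1% heterozygosity upward, a shattered assembly can separate alleles, growing by roughly half while dropping real sequence, so your generous total proves little.

Estimate genome size and heterozygosity from read k-mers. Reassemble at adjacent settings, since one increment can matter. For each result, map the reads, remove duplicates, and measure depth and SNPs per base. Extra length with both below expectation suggests redundancy, while local excesses of both suggest collapse. Annotate a contiguous assembly that fits your estimates.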